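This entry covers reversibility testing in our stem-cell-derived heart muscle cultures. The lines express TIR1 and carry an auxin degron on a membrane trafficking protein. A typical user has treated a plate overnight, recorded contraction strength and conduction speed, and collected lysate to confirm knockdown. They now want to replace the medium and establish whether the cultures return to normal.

These recordings arise at the end of a chain. Auxin removes the protein, deliveries decline, and each function eventually suffers, perhaps as material delivered earlier runs out. Fresh medium does not immediately replace the protein. Treating the medium change as the worst point can therefore hide one function failing while another recovers.

1. Establish when each readout declines under continuous auxin. Sample from about 1 to 24 hours, extending if needed, and stagger additions so that cultures are equally mature at recording. This step matters most, because delays can differ between functions and developmental stages.

2. Set your pulse length beside those times. A readout with a later onset should look nearly normal at the medium change, so that result cannot show it has been spared.

3. Blot for protein during washout after every pulse length, since longer exposure may weaken its return. For reversibility tests, use the shortest pulse that gives the relevant defect.

4. Add the hours of low protein after washout to those during treatment. When the sum exceeds a readout's delay, prepare for possible deterioration in fresh medium.

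5. Record all readouts at removal, 24 hours and 48 hours, including those that seemed healthy. Use age-matched wells, because these cultures keep maturing. Report each readout as unaffected, recovering, persistently impaired or delayed in onset.

6. Compare untreated tagged cells with and without TIR1. A difference suggests leaky degradation and may identify a function sensitive to prolonged partial loss, even if it responds slowly to auxin.

Do not report irreversible damage while protein remains below normal, as the function may simply need more. Late decline is less likely if protein rebounds quickly or the assay directly follows its activity. The evidence for this pattern is narrow and comes from worms, and the delivery explanation is untested. Repeat steps 1 and 3 for each target, dose and TIR1 variant.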